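Three DNA variants are used to label Staphylococcus aureus CC398 as human- or livestock-associated. I read that they recognise only the livestock lineage common in Europe and North America, so a separate animal lineage in China gets labelled human.

Scabies microscopy has a similar gap. Readers look for mites, eggs and fecal pellets, and can dismiss severed legs or broken shells as debris. Both tests define their target by one version of it, and misfile the rest.

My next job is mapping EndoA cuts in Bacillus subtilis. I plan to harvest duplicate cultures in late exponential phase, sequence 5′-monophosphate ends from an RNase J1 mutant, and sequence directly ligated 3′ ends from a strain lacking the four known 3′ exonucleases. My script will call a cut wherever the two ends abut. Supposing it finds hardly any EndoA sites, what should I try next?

My search also accepts only one version of its target, and more sampling won't rescue versions that fail the definition. EndoA leaves a 5′-hydroxyl and a 3′ or cyclic phosphate, neither directly ligatable. Like the mite fragments, these would go unrecorded, and I would underrate the enzyme.

Some ends could be mislabelled too, like the Chinese lineage, for a reason peculiar to this system. Without J1, an unidentified activity takes two nucleotides off hydroxyl ends, exposing a monophosphate at +3, the third nucleotide after the cut. Further trimming sometimes follows.

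Rereading my data can't recover unligated molecules, so I'll dephosphorylate before 3′ ligation and map 5′ ends by cDNA circularization, which ignores phosphorylation. Then I'll look for abutting ends in those libraries, with a monophosphate peak two nucleotides downstream.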